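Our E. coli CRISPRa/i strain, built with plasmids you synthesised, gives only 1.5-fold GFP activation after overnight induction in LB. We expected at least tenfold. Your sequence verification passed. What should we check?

Check the assay conditions first, because an overnight LB endpoint can hide good activation. Sequence verification shows that the plasmids match the design, but not that the design activates well.

Dilute fresh transformants 1:100 into a defined medium such as EZ Rich, induce early across a range of concentrations, and read GFP per OD at 4, 6 and 8 hours and overnight. Include a non-targeting guide, and subtract the signal from cells without GFP. Use that guide as your baseline, since leaky expression can already activate uninduced cultures. If you induce with arabinose, use glycerol instead of glucose.

If activation stays low, guide position is the likeliest cause. SoxS activators work best about 60 to 100 bases upstream of the transcription start, and a shift of a few bases can abolish activity. Also confirm that the guide carries its MS2 hairpin if your system needs one. High GFP with the non-targeting guide instead suggests that the promoter is too strong to leave headroom, so try a weaker one.

Next, remove any repression guides, which compete for dCas9 and, if aimed at GFP, can repress it through leak alone. If activation returns and they are plain sgRNAs sharing dCas9 with an MS2 guide, rebuild them on that same scaffold. Plain guides appear to capture dCas9 better, and MS2 guides still repress downstream of a promoter. This varies between setups, so recheck both activation and knockdown.

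A guide targeting the GFP coding sequence is a quick diagnostic: strong knockdown shows that dCas9 works and, once competing guides are ruled out, points to the activator or target site. If the cause is still unclear, run a published guide and reporter pair, and send us the maps and raw readings.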